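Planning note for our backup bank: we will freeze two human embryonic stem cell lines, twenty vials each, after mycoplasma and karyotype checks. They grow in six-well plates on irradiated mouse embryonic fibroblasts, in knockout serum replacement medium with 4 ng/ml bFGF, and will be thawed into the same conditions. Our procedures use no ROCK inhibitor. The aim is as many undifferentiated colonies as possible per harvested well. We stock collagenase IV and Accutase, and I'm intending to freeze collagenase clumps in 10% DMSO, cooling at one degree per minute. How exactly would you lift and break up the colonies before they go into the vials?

What loses the most colonies here? Without ROCK inhibitor, isolated human embryonic stem cells survive poorly. Accutase readily produces single cells, and they can look viable at thaw yet die after plating. Collagenase preserves cell contacts and suits feeder cultures, so I would keep it.

Could the clumps be too large? Whole colonies give fewer pieces per well and tend to attach unevenly and differentiate. Could they be too small? Yes, because freezing kills some cells in each piece, and thawing breaks pieces further. I would aim slightly above normal passage size. Would feeder carryover mislead me? It inflates cell counts, but irradiated fibroblasts cannot form colonies. The medium and substrate stay the same, so I expect no adaptation problem.

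Is there any reason to leave the usual method? I see none, and I am fairly confident it will give a usable bank, with the modest recovery typical of slow freezing.

I would harvest healthy cultures just before they need passaging, after removing differentiated patches. Rinse, then add 1 ml per well of collagenase IV at 1 mg/ml. Incubate at 37 °C until the edges curl, checking from five minutes onward. Aspirate the enzyme, rinse gently and add medium. Scrape the colonies off with a 5 ml pipette while slowly releasing medium. Pool them and pipette gently two or three times, stopping at pieces of roughly a few hundred cells.

Spin at about 200 g for a few minutes and loosen the pellet by flicking. Resuspend gently in your cold freezing base, then add an equal volume containing 20% DMSO dropwise. Dispense about one well per vial with a wide-bore pipette, swirling between vials because clumps settle. Start cooling promptly at one degree per minute, and transfer to liquid nitrogen the next day.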